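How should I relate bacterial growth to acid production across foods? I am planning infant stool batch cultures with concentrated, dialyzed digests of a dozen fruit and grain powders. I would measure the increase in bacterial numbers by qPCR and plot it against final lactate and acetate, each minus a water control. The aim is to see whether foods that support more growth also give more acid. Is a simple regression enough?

A final acid reading is built from what was there at the start, plus what the microbes made, minus what they used. In cultures like yours, the first term often varies by food, even after thorough dialysis. Subtracting the water control leaves that variation in place, so you would be plotting an increase in bacteria against a mixture of acid gain and starting level. That could blur a real relationship or suggest a false one. If the early acid arrives with the digests, as seems most likely, a food could look productive while supporting hardly any growth.

Draw a sample from every culture, including a digested and dialyzed water control, directly after adding the stool. Spin it cold straight away and freeze the supernatant. For each acid, begin with this correction:

Food effect = [C(end) − C(0)] for the food − [C(end) − C(0)] for the control.

Label the axis as net change, since lactate that is made and then consumed will not appear. Run your regression on those values, using growth over the same interval, and tabulate the baselines.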